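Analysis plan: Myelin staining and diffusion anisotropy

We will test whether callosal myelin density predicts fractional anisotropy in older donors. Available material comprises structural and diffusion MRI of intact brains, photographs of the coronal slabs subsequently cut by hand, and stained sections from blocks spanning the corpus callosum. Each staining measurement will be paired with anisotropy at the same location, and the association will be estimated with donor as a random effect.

Correct pairing requires allowing for probable front-to-back hemisphere slippage and fissure movement during dissection. A single-surface registration could select the wrong voxels and distort the association.

We will therefore fit each photograph to left and right 3D hemisphere masks separately. Both fits will conclude with simultaneous optimization of sparse in-plane and through-plane displacements, with depth bounds of at least 7 mm. Sampling will use T = wT_left + (1 − w)T_right, where w declines smoothly from one to zero across the midline. Because blending lacks quantitative validation, we will measure landmark errors before extracting anisotropy.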